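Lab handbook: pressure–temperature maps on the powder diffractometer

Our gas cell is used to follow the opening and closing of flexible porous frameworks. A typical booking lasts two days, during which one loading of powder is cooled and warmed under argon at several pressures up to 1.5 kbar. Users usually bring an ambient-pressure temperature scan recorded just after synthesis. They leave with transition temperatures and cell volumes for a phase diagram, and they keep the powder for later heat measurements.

The usual practice is to stay below the published amorphization pressure and anchor the diagram on the original scan. However, gas that enters the pores can lastingly alter a framework within hours under much milder conditions, so that scan may describe a material you no longer have.

1. Record calorimetry and phase fractions before loading, because some fresh powder may never switch.
2. Expose spare portions for increasing times until their ambient scans stop changing. The evidence comes from ZIF-4 in nitrogen, so argon needs its own check.
3. Above all, characterize recovered powder as a new sample. Scan widely, because its transition can move by tens of kelvin.
4. Refine patterns above and below that transition, because much of the mass may now be a dense polymorph or no longer switch. The active mass fraction is f = 1 − w(dense) − w(untransformed).
5. Report later heats both per total mass and divided by f, since inactive powder dilutes them.
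6. Fit the boundary to pressurized points only. Plot the recovered ambient point separately, because venting probably releases some gas.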